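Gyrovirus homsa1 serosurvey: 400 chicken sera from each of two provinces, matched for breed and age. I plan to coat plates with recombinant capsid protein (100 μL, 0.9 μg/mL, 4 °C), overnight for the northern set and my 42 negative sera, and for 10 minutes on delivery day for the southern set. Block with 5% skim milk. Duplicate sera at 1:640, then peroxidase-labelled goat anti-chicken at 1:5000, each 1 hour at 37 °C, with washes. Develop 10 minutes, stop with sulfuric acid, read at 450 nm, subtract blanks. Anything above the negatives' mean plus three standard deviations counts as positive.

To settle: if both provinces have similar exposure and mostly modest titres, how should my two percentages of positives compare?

The two percentages are comparable only if the same serum would give about the same absorbance on either set of plates. Ordinary variation between wells or coating days could disturb that, but with identical coating it is typically around 10 to 15%, moving some borderline sera in either direction without consistently favouring one province.

The difference in coating time is much larger and has a direction. Each well receives only 90 ng of capsid protein, which must diffuse to the plastic before it can adsorb. In ten minutes at 4 °C, a protein travels roughly 0.1 to 0.2 mm, so only about 10 to 20% of the antigen can reach the surface. Overnight, most of it can. At 0.9 μg/mL there is no large excess to saturate the plastic quickly, and washing and blocking end further coating. The southern wells will probably carry several times less antigen.

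Modest titres at 1:640 will therefore give substantially weaker signals on southern plates. The cutoff, however, comes from negatives on fully coated plates and will not fall to match. Blank subtraction cannot restore the missing signal. Strong sera may remain positive, but many modest ones will drop below the threshold.

The southern percentage should therefore come out lower, probably markedly so, despite similar exposure, and the gap would be a coating artefact. All plates should be coated overnight, either ahead of delivery or while the southern sera wait in the refrigerator, with both provinces, negatives and a shared weak positive represented on each plate. Under those conditions, the percentages should be similar.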